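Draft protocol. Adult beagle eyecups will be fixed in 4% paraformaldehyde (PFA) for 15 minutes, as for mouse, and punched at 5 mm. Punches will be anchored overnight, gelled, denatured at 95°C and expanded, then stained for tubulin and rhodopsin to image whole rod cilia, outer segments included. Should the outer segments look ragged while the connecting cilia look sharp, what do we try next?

Comments. The draft asks one short treatment, taken from another species, to protect two very different structures. A sturdy protein scaffold can survive handling that ruins its delicate neighbour, so when only one fails, ask whether it was secured before processing began.

Here the scaffold is the connecting cilium, and the neighbour is the outer segment. In dog, 15 minutes leaves outer segments broken and unevenly swollen, probably because their stacked membranes are insufficiently stabilized. The sharp cilia would tempt you to acquit the fixative and spend eyes adjusting the gel.

Change the fixation first. A far longer schedule preserves dog outer segments better, without detectably reducing expansion or shifting ciliary proteins.

1. Remove the cornea, lens and vitreous.
2. Fix the eyecup in 4% PFA for 3 hours, then in 2% PFA for 24 hours.
3. Cut punches, separate the retina from the pigment epithelium, then anchor and gel as planned.
4. Denature in SDS buffer for the full 90 minutes at 95°C.
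5. Compare rhodopsin staining with an unexpanded section, looking for breaks and swelling.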